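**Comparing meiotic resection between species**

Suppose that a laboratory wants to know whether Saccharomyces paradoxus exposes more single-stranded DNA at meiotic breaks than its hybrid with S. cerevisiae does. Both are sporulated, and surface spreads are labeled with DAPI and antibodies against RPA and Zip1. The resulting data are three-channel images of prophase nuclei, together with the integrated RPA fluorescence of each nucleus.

Integrated fluorescence counts RPA wherever it lies. In S. cerevisiae spreads, some lies in large, DAPI-poor clumps, which become commoner as the axis protein Red1 declines. They also appear in rad50S mutants, whose breaks go unresected. A brighter nucleus therefore need not contain more resected DNA. Whether related yeasts behave alike must be checked by overlaying the RPA and DAPI channels.

If clumps appear, prepare rad50S controls in both backgrounds. Use them to define clumps by large area and weak DAPI, since a brightness threshold could remove long, genuine tracks. Working blind, record clump frequency in at least 100 Zip1-positive nuclei per background. In all of these nuclei, measure chromatin outside clumps, leaving holes in the mask unfilled:

Corrected signal = summed intensity − (retained area × background per pixel).

The controls should approach baseline, and any difference should withstand modest changes of cutoff. Even then, masking is only an unvalidated precaution. Establish tract length with a Southern blot at a hotspot shared by both backgrounds, and quantify break formation separately.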